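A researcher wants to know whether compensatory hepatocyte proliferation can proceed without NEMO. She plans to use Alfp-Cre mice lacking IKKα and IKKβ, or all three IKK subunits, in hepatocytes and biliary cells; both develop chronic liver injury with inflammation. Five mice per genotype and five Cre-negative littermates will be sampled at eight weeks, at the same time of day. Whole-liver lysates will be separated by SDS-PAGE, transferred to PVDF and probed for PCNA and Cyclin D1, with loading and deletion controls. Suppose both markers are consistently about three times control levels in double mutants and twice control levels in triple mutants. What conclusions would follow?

A wrong answer would most plausibly originate at homogenisation, which erases cell identity without disturbing loading or deletion controls. Dividing leukocytes, stellate cells and ductular cells could supply markers then credited to hepatocytes. Because normal adult liver divides little, they could contribute appreciably to a doubling of PCNA.

To overturn the conclusion, however, they would have to supply essentially all the excess of both markers. Lymphocytes rely mainly on Cyclins D2 and D3, and infiltrating neutrophils do not divide, so inflammation alone explains the Cyclin D1 rise poorly. Stellate and ductular cells can express it, but hepatocytes provide most liver protein and strongly induce Cyclin D1 after injury. A mixed signal with a substantial hepatocyte component is therefore likelier than an entirely non-hepatocyte one.

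The results would support compensatory proliferation continuing without NEMO, at least when IKKα and IKKβ are also absent. Ki-67 or EdU staining with HNF4α would establish the cell type directly and measure the dividing fraction. The smaller rise in triple mutants would not show that NEMO drives proliferation, since less injury would also demand less regeneration, and lysate ratios are not hepatocyte division rates.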